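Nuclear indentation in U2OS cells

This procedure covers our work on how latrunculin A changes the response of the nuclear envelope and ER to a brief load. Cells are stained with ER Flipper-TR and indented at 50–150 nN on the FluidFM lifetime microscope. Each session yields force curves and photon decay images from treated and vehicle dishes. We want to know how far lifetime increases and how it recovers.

1. Mount a sharpened cylinder (1 µm aperture, 50° bevel). This choice matters most. Retracting a pyramid drives envelope and ER lifetimes above their indented values, probably through renewed stress, and pyramids can obscure drug effects. Cylinders act more locally and avoid that rise.

2. Approach at 1 µm/s over a range of forces to locate puncture. Cylinders usually enter around 10–50 nN and pyramids around 50–100 nN.

3. Record baseline, the whole hold, the period directly after retraction and a five-minute frame, so each phase is visible. Keep hold time and retraction speed constant for comparability.

4. Fit envelope, ER and contact site individually, because the envelope under load hides probe differences. Use two-exponential reconvolution, fixing the short component per image and reporting the long one.

5. Compute indented minus baseline, then first retracted minus last indented. A positive second value cannot be passive relaxation.

6. Compare with untouched cells and time-matched held cells to exclude drift and creep.

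7. Pilot each new line, since these expectations rest on few cells.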